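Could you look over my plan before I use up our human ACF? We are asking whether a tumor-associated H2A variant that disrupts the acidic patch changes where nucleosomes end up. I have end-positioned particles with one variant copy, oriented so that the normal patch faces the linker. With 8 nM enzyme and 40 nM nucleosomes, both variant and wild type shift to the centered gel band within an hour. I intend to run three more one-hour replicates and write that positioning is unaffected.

Spend the enzyme on a longer course and one concentrated reaction first. Your variant should continue past the middle toward the far end, but with so little ACF that may take until tomorrow or later. One-hour replicates could simply reproduce an intermediate.

1. Keep your present mixture, and withdraw samples at 0, 1, 4, 16 and 60 minutes, then 4, 17, 48 and 90 hours.
2. Start a small 100 nM ACF reaction the same morning, with extra samples at 15 and 30 seconds. Look for the band going up and coming back down.
3. Carry wild-type and ATP-free tubes throughout, and measure centered, end and free DNA fractions in every lane.
4. Believe a plateau only if, for example, 17 and 90 hours agree and look like the concentrated reaction. If it stalls, give separate aliquots fresh ATP or enzyme. If it is still moving, claim only a direction.
5. Cross-link histones to DNA to learn which end is occupied.

The multi-day estimate comes from qualitative work with fly ACF. Yours may be faster, so trim the replicates if this pilot allows.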